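A neuroscientist would naturally assume that a Nissl stain shows every neuron. Yet after heavy gene delivery to sensory ganglia, some neurons with the brightest reporter lose that stain, possibly because overexpression disrupts protein synthesis. Count only stained neurons and you understate delivery. More generally, a procedure can erase the feature by which we recognise its subjects.

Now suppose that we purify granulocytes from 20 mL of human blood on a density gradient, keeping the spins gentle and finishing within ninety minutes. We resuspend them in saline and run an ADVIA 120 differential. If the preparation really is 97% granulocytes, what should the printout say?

Again, the procedure comes before the identification, and cells that it leaves short of their marker will be overlooked. Isolation stands where gene delivery stood, and peroxidase staining replaces Nissl. Expect the printout to understate purity.

Where the missing cells go is something you have to know about this machine. Even gently separated neutrophils release myeloperoxidase, and some then fall into the monocyte gate. There is no established rate to correct by, and you could discard an excellent preparation as contaminated.

So take the total count from the baso channel, which reads nuclear features and is unaffected. Then make a stained cytospin, classify about 400 cells by their appearance, and report that as your purity.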